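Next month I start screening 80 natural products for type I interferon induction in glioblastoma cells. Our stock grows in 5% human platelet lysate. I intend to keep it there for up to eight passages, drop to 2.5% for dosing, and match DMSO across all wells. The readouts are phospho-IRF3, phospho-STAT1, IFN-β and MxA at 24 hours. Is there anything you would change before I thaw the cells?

I would change the medium. Platelet lysate can itself raise interferon signalling, even at 2.5%, so stimulated DMSO wells could conceal hits.

At the first passage, move half the cells into 10% fetal bovine serum (FBS) without heparin. After two or three passages, compare your readouts in untreated cells from both media, normalising both to the FBS vehicle. This check matters because the evidence is limited and recovery time is unknown. Screen in one FBS lot once its baseline is low and stable and added interferon clearly raises phospho-STAT1 and MxA.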